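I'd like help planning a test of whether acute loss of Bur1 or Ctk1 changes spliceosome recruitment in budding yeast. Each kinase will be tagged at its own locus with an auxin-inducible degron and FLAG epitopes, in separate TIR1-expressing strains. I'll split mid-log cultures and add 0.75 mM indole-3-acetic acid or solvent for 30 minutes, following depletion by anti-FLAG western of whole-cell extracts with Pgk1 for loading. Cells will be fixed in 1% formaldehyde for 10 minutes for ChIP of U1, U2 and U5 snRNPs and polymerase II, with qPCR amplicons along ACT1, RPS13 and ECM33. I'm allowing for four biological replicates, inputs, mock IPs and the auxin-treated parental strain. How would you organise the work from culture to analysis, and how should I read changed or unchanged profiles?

Spliceosomes assemble on nascent RNA, so snRNP signal depends on transcription as well as recruitment, making polymerase II your key comparison. Could chromatin-bound kinase survive while the western looks empty? It would have to stay bound and shielded for most of the 30 minutes. These kinases associate with elongation complexes that cross your genes in roughly a minute, and TIR1-driven degradation works in the nucleus, so a protected pool is unlikely. A denaturing whole-cell extract also includes chromatin proteins, making it a reasonable measure of depletion.

First confirm strain growth and depletion kinetics. Then run each replicate on a separate day with the parental strain alongside. Split, treat, take the western sample at 30 minutes, and immediately fix the rest. Quench, shear to roughly 200–500 bp, and divide each preparation among input, mock and the four IPs. Calculate percent input, inspect snRNP profiles alone and relative to polymerase, and compare paired auxin-to-solvent log ratios across replicates.

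Expect U1 to peak first, with U2 and U5 further downstream. If snRNPs and polymerase fall together, the simplest reading is reduced transcription. Lower snRNP signal per polymerase, absent from the parental control, indicates impaired recruitment, while downstream shifts suggest later assembly relative to elongation. Persistent U1 with reduced U5 suggests stalled assembly. Unchanged profiles with strong depletion and narrow confidence intervals mean that recruitment at these genes tolerates acute depletion of that kinase.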